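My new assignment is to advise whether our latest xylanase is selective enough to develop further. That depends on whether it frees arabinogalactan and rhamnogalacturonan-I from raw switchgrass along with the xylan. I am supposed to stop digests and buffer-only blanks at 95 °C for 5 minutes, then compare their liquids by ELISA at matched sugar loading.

Those heated raw-grass blanks catch my eye. Heat substantially reduces both signals in them, and whether or not protein precipitation is responsible, a low blank could make our enzyme look unselective. Perhaps the digests lose signal too, so I need heated and chilled halves of duplicate incubations, read with both antibodies. If they do, ice, cold spinning and freezing may work, as long as xylanase added to a clarified blank just before coating changes neither reading. I will keep an unheated baseline and run that comparison before giving any advice.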